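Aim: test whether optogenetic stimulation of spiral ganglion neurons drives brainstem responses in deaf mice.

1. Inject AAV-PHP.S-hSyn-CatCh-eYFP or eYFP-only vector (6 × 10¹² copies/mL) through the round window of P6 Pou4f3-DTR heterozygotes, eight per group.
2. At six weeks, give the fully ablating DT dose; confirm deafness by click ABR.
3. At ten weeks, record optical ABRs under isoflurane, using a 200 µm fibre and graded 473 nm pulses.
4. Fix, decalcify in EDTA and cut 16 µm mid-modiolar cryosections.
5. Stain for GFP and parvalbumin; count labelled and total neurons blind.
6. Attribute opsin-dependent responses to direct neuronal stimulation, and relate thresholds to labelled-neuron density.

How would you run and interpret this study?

Light delivered into a cochlea can do more than open channels, so I first ask what else could generate a brainstem waveform. Pulses can produce heat, pressure transients or electrical artefacts, and stray blue light can reach the retina. The eYFP-only animals share all of these, along with the surgery, capsid and toxin, so none readily explains a response confined to CatCh animals.

Surviving hair cells that expressed the opsin would be more troublesome, because they could drive neurons synaptically in an opsin-dependent way. Click ABRs alone could miss a small surviving patch. However, hSyn favours neurons, and a fully ablating DT dose in this line removes the inner hair cells needed for that route. Parvalbumin also labels inner hair cells, so the planned sections offer a view of unexpected survivors.

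Could DT remove the intended target too? Hair-cell loss in newborn mice can cause substantial secondary neuronal death, but ablation at six weeks should leave most spiral ganglion neurons available four weeks later. Injection at P6 also allows expression to develop well beforehand. Virus may reach the opposite ear or brain, but the toxin deafens both ears, and blue light attenuates steeply in tissue, favouring excitation near the fibre.

Isoflurane can raise thresholds and reduce amplitudes, but it applies to both groups and would not create opsin dependence. Fixation and EDTA treatment may weaken native eYFP fluorescence, which GFP immunostaining addresses. Fibre position and expression per cell will add scatter to the relationship between threshold and labelled-neuron density, so a weak correlation would not overturn the main result.

I would run the study as planned. I would read light-graded responses present with CatCh and absent with eYFP alone as direct neuronal stimulation, with the density relationship as supporting evidence. The remaining risk of a hair-cell or physical artefact seems small, and I am fairly confident in that interpretation.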